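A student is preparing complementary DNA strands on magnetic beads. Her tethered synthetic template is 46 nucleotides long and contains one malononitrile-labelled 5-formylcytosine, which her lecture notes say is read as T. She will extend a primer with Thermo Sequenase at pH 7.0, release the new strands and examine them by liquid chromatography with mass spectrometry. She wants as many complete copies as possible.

Question 1: Would additional dATP help her?

No. Both A and G are incorporated opposite this adduct, and A leaves the polymerase paused, so more dATP favours incomplete copies.

Question 2: What should she pipette?

She should steer incorporation towards G, using final concentrations of 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP.

Question 3: How can she check the benefit?

The recipe is not established on beads, so she should compare short and complete products against an equimolar reaction. The short product's mass can identify the inserted base.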